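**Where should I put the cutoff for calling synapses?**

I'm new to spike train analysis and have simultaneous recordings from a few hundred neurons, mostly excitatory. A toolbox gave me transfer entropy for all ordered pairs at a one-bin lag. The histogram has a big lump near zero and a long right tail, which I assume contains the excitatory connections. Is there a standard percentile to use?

Discard the negatively correlated pairs before choosing any cutoff. For each pair, make a two-by-two table of whether the source fired and whether the target fired one bin later. Calculate n11·n00 − n10·n01, with 1 denoting a spike, and keep the pair only if the result is positive.

Transfer entropy rises when a spike reliably predicts quiet, too. Your tail may hold many such pairs, most with no synapse, and a stricter percentile won't reliably exclude them. Plot score against lagged correlation to find out. If the negative arm is large, dropping it can multiply your usable connections severalfold, more than subtracting background adds. If it's tiny, little will change. Don't label that arm inhibitory.

Check the lag before deleting anything, though, because mistimed comparisons can make true excitation look negative. If your timing is precise and delays vary, scan in bins near 1 ms and use the sign at each pair's cross-correlation peak.

There is no universal percentile. Simulate networks like yours and pick the cutoff that gives your desired precision. Test the filtering there as well, since its evidence comes from one model design and pairing it with lag scanning remains untested.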